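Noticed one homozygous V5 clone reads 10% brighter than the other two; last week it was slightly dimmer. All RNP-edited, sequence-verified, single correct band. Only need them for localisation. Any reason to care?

No. A 10% difference is within normal variation for blotting or staining, and a clone that is dimmer one week and brighter the next is just what measurement noise looks like. With verified sequence and a single correct band, all three are fine for localisation.

Go ahead and image them with the same settings, including untagged parental cells to show the V5 background. If the pattern agrees, use whichever grows best and keep the other two frozen as independent confirmation.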